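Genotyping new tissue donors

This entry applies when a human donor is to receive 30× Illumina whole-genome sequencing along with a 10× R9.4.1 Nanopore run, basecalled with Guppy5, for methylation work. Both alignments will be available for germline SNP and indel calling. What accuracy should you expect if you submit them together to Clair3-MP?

Shallow, noisy long reads combined with adequate short reads can yield worse calls. Expect roughly triple the error (1 − F1) of Illumina-only Clair3.

1. Default to Clair3 on Illumina alone, because this avoids the whole overall loss.
2. Downsample one chromosome of a held-out truth sample, with our chemistry, to these depths, because results differ between labs.
3. Call each platform alone, then both together. Score SNPs and indels separately, since totals can hide poorer indels.
4. Divide joint error by the best single-platform error. Switch only where this is below one.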